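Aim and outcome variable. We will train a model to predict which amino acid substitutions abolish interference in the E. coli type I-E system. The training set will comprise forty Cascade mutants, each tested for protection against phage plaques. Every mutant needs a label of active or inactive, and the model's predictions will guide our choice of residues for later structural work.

Plaque-negative mutants will initially remain unlabelled. A type I-E variant lacking Cas6e can give no plaque protection yet reduce target-plasmid transformation about tenfold. Whether substitutions do likewise is unresolved, and false inactive labels would mislead the model.

Each such mutant and its parent will be induced and transformed separately with target, escape-mutant and empty plasmids, at least three times. We will compare colonies per microgram within strains. Mutants with no drop beside a working parent will be labelled "no detectable interference", and those with a target-specific drop will enter training as active.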